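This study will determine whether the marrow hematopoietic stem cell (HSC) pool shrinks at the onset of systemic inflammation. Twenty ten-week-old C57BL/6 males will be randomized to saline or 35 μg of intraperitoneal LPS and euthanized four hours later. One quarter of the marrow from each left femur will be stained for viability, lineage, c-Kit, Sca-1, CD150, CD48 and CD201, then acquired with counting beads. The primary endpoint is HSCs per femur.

HSCs will be defined in both arms as viable Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets. CD201 will neither replace Sca-1 nor serve as an extra criterion, because its surface level is markedly reduced four hours after LPS while conventionally defined numbers are expected to persist. Requiring it would scale the LPS-to-saline ratio by the ratio of the arms' CD201⁺ fractions, producing a spurious deficit.

The primary endpoint will be computed as (HSC events ÷ bead events) × beads added ÷ 0.25, with each mouse as one replicate.

Secondary endpoints will be CD201 median intensity, percent positive, and positive and negative cells per femur, all within the HSC gate. A fluorescence-minus-one control will fix the threshold. Opposite changes in the two subsets with a preserved total will be interpreted as altered phenotype.

Because the gate's stability has limited support, Sca-1 and c-Kit distributions will be compared across arms. If both intensities and totals move, counts will be repeated without Sca-1 to assess progenitor contamination. No conclusion about functional HSC numbers will be drawn without transplantation.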